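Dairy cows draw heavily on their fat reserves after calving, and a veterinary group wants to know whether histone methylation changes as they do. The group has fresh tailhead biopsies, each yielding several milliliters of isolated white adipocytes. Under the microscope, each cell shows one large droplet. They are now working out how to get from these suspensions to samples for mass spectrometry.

The procedure follows from a volume budget. If fat occupies over 95% of a cell, 6 mL of cells contains under 0.3 mL of everything else. Purifying nuclei would therefore remove little cytoplasm while risking half or more of the histone. Acid can precipitate most nonbasic protein, and buoyancy can remove the fat. It follows that whole cells should go directly into acid.

The same budget gives the working concentration, because oil dilutes nothing. Adding a trial volume of 6 mL of 0.33 M H₂SO₄ to drained cells holding 0.6 mL of water in total gives 0.33 × 6 / 6.6 = 0.30 M.

Dounce that mixture immediately with five strokes and skim the oil after 10 minutes at 250 × g. Recombine both remaining phases, since each may contain histone. Working at 4°C, rotate for 2 hours and spin for 60 minutes at 100,000 × g. Precipitate the dissolved protein with 25% trichloroacetic acid.

Applying this human-cell method to cattle is an extrapolation. Confirm it with H3 and H2B blots of extract and starting cells, loaded by cell equivalents.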